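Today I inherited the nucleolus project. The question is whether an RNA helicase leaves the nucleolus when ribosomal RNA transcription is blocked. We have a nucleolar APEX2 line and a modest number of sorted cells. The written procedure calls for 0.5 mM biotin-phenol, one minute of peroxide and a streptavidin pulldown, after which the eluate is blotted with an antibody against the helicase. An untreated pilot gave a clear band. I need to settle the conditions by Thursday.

A hasty rewrite would treat this as an RNA recovery problem and replace a probe that is doing its job. The combination of APEX2, few cells and a question about RNA does make me think of 5 mM biotin-aniline. That switch pays off when transcripts are what I capture, because 0.5 mM probe limits their yield and raising biotin-phenol instead adds off-target RNA.

But our eluate goes onto an antibody blot. The tagged molecule is the helicase, a protein, and we never measure captured RNA. The standard biotin-phenol dose was developed for protein labeling, and the pilot band shows that we have enough signal.

So I'll follow the procedure as written. Treated and untreated cells get 0.5 mM biotin-phenol for 30 minutes, then 1 mM peroxide for one minute, followed by quenching, lysis and pulldown. I'll include the usual no-peroxide lane, check by imaging that the enzyme stays nucleolar after treatment, and compare captured helicase relative to input across replicates.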